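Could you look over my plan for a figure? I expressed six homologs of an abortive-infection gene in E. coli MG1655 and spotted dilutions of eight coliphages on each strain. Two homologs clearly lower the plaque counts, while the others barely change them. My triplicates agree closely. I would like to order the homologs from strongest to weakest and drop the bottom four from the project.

Measure multiplication in liquid for all 48 pairs first. Plaques can form despite reduced phage yield, so matching triplicates may all understate protection.

Infect equally dense, equally fast-growing defense and empty-vector cultures at 0.001 to 0.01 phage per cell. Sample at about three hours, after hundredfold control amplification but before its plateau. Remove the cells and titer on a defense-free strain. Calculate log10(control titer / defense titer) for three biological replicates, then rank within each phage. Evidence that liquid performs better comes from one gene family, so show both assays together.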